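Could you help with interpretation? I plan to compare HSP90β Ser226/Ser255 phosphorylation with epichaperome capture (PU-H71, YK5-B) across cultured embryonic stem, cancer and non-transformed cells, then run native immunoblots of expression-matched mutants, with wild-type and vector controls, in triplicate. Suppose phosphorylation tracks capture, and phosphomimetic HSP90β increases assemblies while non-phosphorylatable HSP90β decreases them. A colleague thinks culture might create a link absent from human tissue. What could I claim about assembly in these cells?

Let's separate what the two experiments give us. Capture tracking phosphorylation is a correlation across cells that differ in many ways. The mutants intervene at those sites within one background, and native gels measure assemblies without relying on probe binding.

Could endogenous HSP90 swamp the mutants? It makes up roughly 1–2% of cellular protein, so we have real competition. If our construct supplies half the HSP90β and pairing is random, about a quarter of dimers are fully mutant, half are mixed and a quarter are endogenous. That would blunt the effects, as would a limited supply of partners, but it would hardly create opposite shifts around expression-matched wild type. Likewise, an acidic residue carries one negative charge against nearly two for phosphate, so mimicry is imperfect. Still, opposing mutant effects that agree with the native phosphorylation pattern make a substitution artefact unlikely.

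Now we come to your colleague's point. Culture could raise phosphorylation or chaperone demand, since cells often double in roughly a day while many tissue cells rarely divide. But our mutants and controls share those conditions, so culture alone cannot explain their differences. The concern bears on extrapolation to tissue, which your question does not require.

We could therefore claim that Ser226/Ser255 phosphorylation is associated with epichaperome abundance across the panel, and that the mutants support a causal role in promoting or stabilising assembly in the cultured cells tested. We would not have shown that it is sufficient by itself or absolutely required, and extending the claim to human tissue would take tissue measurements.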